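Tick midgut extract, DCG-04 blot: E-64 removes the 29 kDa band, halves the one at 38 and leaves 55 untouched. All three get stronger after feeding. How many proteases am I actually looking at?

Probably two, though you have good evidence for only one so far. Competition by E-64 is what marks a band as an active papain-family protease. The rise after feeding doesn't help, because blood proteins and other background rise too.

1. The 29 kDa band is convincing. It fits a mature cathepsin L or B, although several enzymes could share that position.

2. The 38 kDa band probably contains a protease, either sitting on background or reacting slowly with E-64. It could also be a less processed or more glycosylated form of the 29 kDa enzyme, so it needn't be a second gene product.

3. The 55 kDa band shouldn't be counted. It is most likely an abundant tick or host protein picking up probe nonspecifically, or something that binds streptavidin directly.

One more blot should sort out most of this. Label 20 to 30 µg of fed extract per lane at pH 5.5 with 5 mM DTT and 1 to 2 µM probe for an hour. Include a no-probe lane, a sample heated before labeling, and 30 minute pretreatments with 10 and 100 µM E-64. Add host blood alone, with probe, if you can get it.

Anything present without probe is endogenous biotin or detection background, which preclearing on streptavidin beads should reduce. Anything that needs probe but survives heating is nonspecific labeling, so use less probe and rinse the blood out of the guts. If 38 disappears at the higher E-64 dose, competition was simply incomplete. If it stays at half, quantify only the competed portion. A further lane pretreated with 1 µM CA-074 would suggest which bands are cathepsin B.

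For a real count, do a streptavidin pull-down and LC-MS/MS with and without E-64, cutting the 29 and 38 kDa regions separately. Search against both tick and host sequences, since the meal can bring its own cathepsins.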